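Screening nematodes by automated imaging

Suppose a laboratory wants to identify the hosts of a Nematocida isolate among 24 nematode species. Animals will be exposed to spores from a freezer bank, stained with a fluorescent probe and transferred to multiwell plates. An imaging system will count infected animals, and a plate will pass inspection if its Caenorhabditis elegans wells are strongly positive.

That acceptance rule cannot validate a negative well. Nematocida ausubeli stored for a month at −80°C can still infect essentially all C. elegans yet fail in Oscheius tipulae, which it infects weakly when fresh. The loss is known for that combination, and is a reason to check other isolates. A better camera cannot detect an infection that never began.

The best default is to purify spores from live cultures and apply them within two hours, dividing one preparation equally among all species. Use two strains per species, each in duplicate. Include unexposed animals, a permissive host and, crucially, the least susceptible known host. If either positive control fails, investigate strain, dose and extraction before accepting negatives.

Image after 72 hours at 23°C, and examine negative groups again at 120 hours. Report counts and storage history, describing blanks as no infection detected under those conditions.

Positives obtained with banked spores remain valid. Any species that is negative with them should be retested with fresh spores before it is listed as uninfected.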